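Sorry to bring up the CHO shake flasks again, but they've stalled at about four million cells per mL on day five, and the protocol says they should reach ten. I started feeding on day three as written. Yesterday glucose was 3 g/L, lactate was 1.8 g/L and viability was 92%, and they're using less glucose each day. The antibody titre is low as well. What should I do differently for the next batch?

My best bet is that something other than glucose is limiting growth, most likely oxygen transfer, low pH or a depleted nutrient. Your glucose is adequate, 1.8 g/L lactate is rarely enough in itself to stop CHO cells, and falling consumption with good viability fits a growth arrest. The low titre probably follows from having fewer cells.

Check aeration first, because it's easiest to fix. Use vented caps and fill to only 20 to 25% of flask volume, including feeds. Shake at about 125 rpm on a 25 mm orbit, or 140 on a 19 mm orbit. A speed copied from a shaker with a wider orbit can leave you short of oxygen.

Check pH today too. That lactate comes with 20 mM acid, and acidic medium lowers intracellular pH, which can slow glycolysis despite ample glucose. Sensitivity varies between lines, so if it's below about 6.8, bring one flask to 7.1 with sodium bicarbonate and see whether glucose use recovers. If so, maintain that pH next batch.

Next, glutamine or asparagine may be running out. Unless yours is a GS-selected line, start with 4 to 6 mM glutamine and check whether the feed contains any, as many don't. If nutrients are depleted by day three, start feeding on day two.

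The opposite problem is overfeeding, since a schedule written for ten million cells can overwhelm four million. Measure osmolality, ammonia and glutamine in the current supernatant before discarding it. Osmolality above roughly 400 mOsm/kg calls for smaller feeds, while ammonia above about 5 mM suggests reducing glutamine or switching to GlutaMAX.

For the next batch, I'd seed at 0.3 to 0.5 million cells per mL from a mid-log culture above 95% viability. Run duplicate flasks of your current conditions, a lower fill volume, earlier feeding and half-size feeds. Track counts, glucose, lactate and pH daily, reading pH immediately because it rises as CO2 escapes. Verify the incubator's temperature and CO2 too, and weigh a medium-only flask to catch evaporation.

If they all stall, thaw an early-passage vial into a fresh lot of medium, and ask whether ten million was ever reached with this clone. Divide titre by cumulative viable cell days as well. If that is below earlier runs, expression has also fallen, and better growth alone won't restore your yield.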